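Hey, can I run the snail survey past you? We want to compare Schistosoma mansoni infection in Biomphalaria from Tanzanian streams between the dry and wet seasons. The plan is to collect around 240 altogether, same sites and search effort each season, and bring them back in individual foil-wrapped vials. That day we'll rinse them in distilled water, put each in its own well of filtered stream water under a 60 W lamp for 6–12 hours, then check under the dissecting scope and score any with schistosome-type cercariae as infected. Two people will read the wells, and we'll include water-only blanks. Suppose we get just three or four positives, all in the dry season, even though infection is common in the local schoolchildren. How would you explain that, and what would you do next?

Three or four shedders out of 240 is about 1–2%, which is quite compatible with common infection in children. One snail can release hundreds of cercariae or more daily, and children accumulate worms over years of water contact.

The main difficulty is that you are scoring shedding snails as though they were all the infected snails. S. mansoni takes roughly four to six weeks to produce cercariae, longer in cool water, and some infections stall or shed intermittently. That delay is a large part of a wild snail's life, so many die before shedding. Just four missed infections would double your count, and a severalfold undercount is plausible. Longer illumination, two readers and blanks cannot reveal larvae still developing in the tissue. The missed fraction may also vary by season, since floods can replace older, shedding snails with young, recently infected ones.

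The apparent seasonality is also weak. With equal catches and no real difference, all three or four positives would fall in one season or the other about 25% or 13% of the time. If most snails come from the dry season, it is less surprising still. Concentration of snails and contamination in dry-season pools is plausible, but these counts wouldn't establish it.

I'd read the result as a low shedding prevalence that probably substantially underestimates infection, with wet-season infection quite possibly present. Next, I'd test all the snails, including non-shedders, by S. mansoni PCR on tissue, so preserve them individually in ethanol from the outset. Include extraction blanks and an inhibition control, and sequence some positives and cercariae to exclude S. rodhaini. If you can, first keep a subset alive and re-shed weekly for four to six weeks. Report shedding and PCR prevalence separately by season, since parasite DNA shows infection but doesn't guarantee that a snail would ever transmit.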